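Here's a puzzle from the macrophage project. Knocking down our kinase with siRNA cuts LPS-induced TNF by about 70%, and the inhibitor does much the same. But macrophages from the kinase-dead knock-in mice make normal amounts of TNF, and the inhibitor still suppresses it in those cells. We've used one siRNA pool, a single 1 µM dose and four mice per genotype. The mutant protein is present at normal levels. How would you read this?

The inhibitor is very likely suppressing TNF through another target, at least in the knock-in cells, since your kinase is already inactive there. The siRNA pool may also be off-target, or the protein may have a scaffolding role that the dead version still performs. With only one pool, I'd lean towards an siRNA artefact. Compensation is also possible: the knock-in cells might rely on a backup kinase that your inhibitor also hits. Four mice per genotype should usually reveal a 70% drop.

The most informative next experiment is to remove the protein independently in both genotypes, using CRISPR or three or four individual siRNAs. Check protein loss, viability and TNF about four hours after LPS. If suppression doesn't track depletion, the pool misled you. If it does in both genotypes, scaffolding becomes likely, and rescue by knockdown-resistant wild-type and kinase-dead constructs would establish it. Suppression only in wild-type cells would point towards compensation. In that case, try a selective inhibitor of the likeliest backup, which should hit knock-in cells harder, and an inhibitor of your kinase that spares the backup, which should work only in wild type.

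Alongside that, confirm the mutant is really dead using a direct substrate or an immunoprecipitation kinase assay. Residual activity could also reconcile everything with an on-target drug effect.

Then titrate the inhibitor from 1 nM to 10 µM in both genotypes, beside a structurally unrelated one. Overlapping curves in truly inactive and wild-type cells would justify a kinase panel at 1 µM, looking especially at p38, TAK1, IRAK4, IKK beta and your kinase's paralogues.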